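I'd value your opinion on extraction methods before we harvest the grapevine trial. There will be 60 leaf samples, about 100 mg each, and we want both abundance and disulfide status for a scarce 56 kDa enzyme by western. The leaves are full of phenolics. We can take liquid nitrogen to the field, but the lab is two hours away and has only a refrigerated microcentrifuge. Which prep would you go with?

I'd use TCA/acetone precipitation, followed by alkylation in SDS. The acid stops thiol exchange, acetone removes much of the phenolic load, and everything fits your microcentrifuge.

- Freeze leaves immediately, without shading them first, and transport them in a dry shipper or on dry ice.
- Grind frozen, add 1.5 mL of cold 10% TCA in acetone, and leave at −20 °C for at least an hour. Omit reductants.
- Spin at 16,000 g for 10 minutes at 4 °C. Wash three times with cold acetone, using 80% for the last, and dry only briefly, or the pellet won't dissolve.
- Resuspend in 200 µL of 2% SDS, 6 M urea, 100 mM Tris at pH 7 and 40 mM NEM. Check the pH, shake for an hour at room temperature, and clarify.
- Split, running one half with DTT for abundance and the other without for disulfide status.

If oxidation doesn't shift the band, reduce the NEM-blocked sample after removing excess NEM, then label with PEG-maleimide. Include fully reduced and oxidized controls.

Pilot on spare leaves, then process randomized batches of 12. If extracts stay brown or smear, add phenol extraction and ammonium acetate/methanol precipitation after alkylation, accepting some loss.

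Rubisco's large subunit runs almost on top of your enzyme, so check linearity with a dilution series. With some antibodies it also gives more background without reductant, which could pass for your oxidized form. In the pilot, overlay the signal on Ponceau and probe unreduced lanes with preimmune serum and secondary alone. If the band follows Rubisco, check it in a Rubisco-depleted extract before scoring disulfide status.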